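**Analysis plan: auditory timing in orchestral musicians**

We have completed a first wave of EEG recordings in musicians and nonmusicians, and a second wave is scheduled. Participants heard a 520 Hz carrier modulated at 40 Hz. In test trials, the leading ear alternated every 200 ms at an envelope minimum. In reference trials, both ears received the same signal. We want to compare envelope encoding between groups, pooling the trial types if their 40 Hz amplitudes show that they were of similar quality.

A quick report could mistake a larger test-trial peak for cleaner recording or stronger envelope encoding, when part of it may be the response to alternation. Five switches per second produce harmonics at multiples of 5 Hz, including 40 Hz. Pooling could thus make a binaural difference between groups look like an envelope difference. The brief suppression that can follow a single phase change is no protection, as periodic switching can leave the peak modestly higher.

**Existing recordings**

1. We will use 2 s epochs, each spanning ten switches, and take magnitudes only after averaging complex spectra. Lengthening the epochs would not separate components of identical frequency.
2. We will examine the full harmonic series in both trial types. Test-trial peaks at 35 and 45 Hz will be taken as signs of switching energy at 40 Hz.
3. Their size will be judged against the test minus reference difference, rather than the entire 40 Hz peak. Similar sizes will make overlap plausible.
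4. We will not correct by subtraction. The observed amplitude is sqrt(A² + H² + 2AH cos φ), which depends on the relative phase φ as well as the envelope amplitude A and harmonic amplitude H.
5. If overlap is plausible, groups will be compared on reference trials only. Noise in nonharmonic bins and the proportion of rejected epochs will measure quality.

**Second wave**

The main remedy is to modulate at 80 Hz, where switching harmonics should have faded enough to make the envelope response a safer quality check. Interleaved reference trials will contain phase jumps of matching size, identical at the two ears, to equate monaural disruption. The waves will be analyzed separately.

**Uncertainty**

The frequencies certainly coincide, but neighboring peaks could also reflect rhythmic modulation of the envelope response itself. Evidence for an increase covers few rates, electrodes and listeners, so we will use two-sided tests and repeat the inspection at 75 and 85 Hz.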